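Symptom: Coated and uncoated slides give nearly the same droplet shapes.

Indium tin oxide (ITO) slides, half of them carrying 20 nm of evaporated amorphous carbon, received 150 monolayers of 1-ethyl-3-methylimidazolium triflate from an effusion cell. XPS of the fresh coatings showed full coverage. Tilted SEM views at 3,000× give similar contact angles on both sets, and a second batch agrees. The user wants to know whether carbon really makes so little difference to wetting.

Likely cause: Both sets of droplets may be touching ITO. A short-chain triflate can open a coating this thin by about 100 monolayers, and spectra taken beforehand cannot reveal that. A repeat batch would suffer the same damage.

Diagnosis: Raise the magnification to 20,000–100,000× and examine the ground between droplets against undosed slides of each kind. Bare oxide grains, drawn-back carbon, and very small droplets among large ones are warning signs. Confirm them by looking for AFM steps about as high as the coating is thick. A missing indium peak does not clear the sample, since liquid may mask it.

Remedy: Dose fresh coated slides and separate bare ones with 25, 50, 75, and 100 monolayers. Inspect each, then compare wetting at a shared dose that leaves the carbon whole, away from its edges. Check roughness, and note whether droplets develop from an earlier continuous film.

Describe angles from damaged slides as apparent, and calculate no adhesion from them. They probably understate how well carbon wets, though the size of the error is unmeasured.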